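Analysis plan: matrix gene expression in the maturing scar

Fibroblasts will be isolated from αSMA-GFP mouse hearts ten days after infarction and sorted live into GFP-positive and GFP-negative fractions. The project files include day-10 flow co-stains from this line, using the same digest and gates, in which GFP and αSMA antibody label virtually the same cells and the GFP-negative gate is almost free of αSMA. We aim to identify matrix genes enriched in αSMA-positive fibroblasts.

The GFP fractions will be analyzed as αSMA-positive and αSMA-negative populations. Such labels become unsafe when a marker is just switching on and its reporter has not caught up, as around day 4 after infarction, when most αSMA-containing cells can lack GFP. Our co-stains cover the actual line, harvest day and preparation, and show agreement in both directions with a clean negative gate. The standard live sort will therefore go ahead.

We will exclude dead cells, doublets, and immune, endothelial and mural cells, then collect both fractions from every heart. Routine checks before sequencing will cover RNA integrity, αSMA protein and Acta2 RNA. Fractions from the same animal will be processed in the same library batch.

After filtering weakly expressed genes, we will fit a negative binomial model with terms for mouse and fraction, treating each mouse as a biological replicate. Matrix genes will be reported with fold changes at a 5% false discovery rate. Conclusions will apply to the day-10 scar.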